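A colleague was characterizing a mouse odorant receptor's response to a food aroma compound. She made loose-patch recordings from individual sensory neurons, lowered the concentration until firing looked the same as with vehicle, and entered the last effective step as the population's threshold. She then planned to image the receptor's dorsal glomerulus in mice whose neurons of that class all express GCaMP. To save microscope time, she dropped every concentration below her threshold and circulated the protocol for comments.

The most useful revision is to restore the weaker concentrations. Her recordings show where a response becomes hard to see in one cell. A glomerulus collects hundreds or more of these axons, and a spike or so added to each can produce measurable fluorescence despite optical noise. Averaging her patched cells is no substitute, because a single imaging trial samples more neurons than a typical patching series.

She should first turn the negative result into a bound. The confidence interval at the first ineffective step, together with the dose-response curve, gives a plausible rate increase, Δr. Next she should measure the trial-to-trial standard deviation of firing rate, σ, or approximate it as √(r/T) for Poisson firing at baseline r over a window T.

The best possible detectability for N axons is then d′ = Δr√N/σ. Purely for illustration, a 0.5 Hz increase on a 4 Hz baseline over one second gives 0.25 for one neuron and 2.5 for a hundred. With high convergence and clear firing one step higher, she should expect a small terminal signal just below her cutoff.

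At the microscope, she should treat the labeled glomerulus as one region and average ΔF/F over repeated presentations within each mouse. A credible response must exceed vehicle and grow with concentration. Confirmation in the connected mitral or tufted cells would strengthen it.

She cannot assume how far the threshold will move. Direct support comes from one odor-receptor pair in flies, with pooling the likely explanation, and breathing can introduce shared noise in mice. Her two setups also deliver odor differently, so she should dilute on the imaging rig until the signal disappears.

Finally, any later drug comparison needs its own spike curves. Presynaptic inhibition can alter terminal calcium while receptor sensitivity stays the same.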